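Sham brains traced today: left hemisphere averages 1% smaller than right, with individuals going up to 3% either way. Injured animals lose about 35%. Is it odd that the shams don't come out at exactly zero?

No, that's normal. Real hemispheres differ slightly, and a small tilt in the cutting plane or in where you draw the midline easily adds a percent or two. A 1% average with individuals falling on both sides of zero is tiny beside a 35% loss.

Keep the sham values as measured, including the negative ones, since setting those to zero would bias the mean, and compare your injured animals against them.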